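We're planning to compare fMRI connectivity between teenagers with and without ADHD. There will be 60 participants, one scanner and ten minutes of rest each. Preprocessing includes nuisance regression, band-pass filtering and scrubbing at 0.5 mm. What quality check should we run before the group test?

**Best answer:** Notice that observations are dropped according to their quality, and some people will lose more than others. Measuring only survivors then conceals those differences. Cell biologists meet this when they count migrating cells on a membrane and miss those that crossed and fell off.

Your membrane count would be mean displacement over retained frames. It understates restless teenagers' movement, so you could approve the data and mistake an effect of frame loss for ADHD.

Connectivity can pass against that mean while still tracking how much was scrubbed. Correlate every connection with displacement, scrubbed-frame count and proportion retained (the last two are equivalent with your equal scans). Shuffle each across participants for a null distribution, and aim for over 95% overlap. If any fails, revisit denoising or exclusions and rerun the checks before testing groups.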